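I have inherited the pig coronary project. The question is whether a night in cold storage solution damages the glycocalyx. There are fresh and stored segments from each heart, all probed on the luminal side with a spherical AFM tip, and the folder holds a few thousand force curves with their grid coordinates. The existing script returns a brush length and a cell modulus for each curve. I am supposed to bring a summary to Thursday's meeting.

I should sort the curves into covered and bare sites first, then take length only from the covered ones. Excised vessels are patchy, and the script will return a length even where there is no coat, because it mistakes a cell that stiffens with depth for a short brush on a stiff body. If storage strips patches away, my overall median could falsely say that the layer thinned.

So I'll restore any curves rejected for lacking a modulus plateau. Then I'll fit a two-component Gaussian mixture to log length and log deep modulus, meaning the Hertz value near maximum load, and keep the best of many starts. Long and soft means covered. For the others, I'll discard the brush parameters and refit the modulus near contact.

Thursday's table needs covered fraction, geometric mean covered length and each class's modulus, by pig and condition.

The support for this is slim and comes from mice, and the mixture will split anything. I want to see two real clouds, and patches on the maps, before trusting the labels.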